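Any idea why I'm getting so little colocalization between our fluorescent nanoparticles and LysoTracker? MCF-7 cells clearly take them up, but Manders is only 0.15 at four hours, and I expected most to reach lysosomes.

My best bet is that many particles are still in earlier endosomes, which LysoTracker stains poorly, especially if they were in the medium for all four hours. Try a one to two hour pulse, wash, and image after 4, 8 and 24 hours of chase. Rising overlap would point to timing.

Check the analysis first, though, since that needs no new cells. You want the Manders coefficient for the fraction of particle signal inside LysoTracker objects, calculated per cell after background subtraction and thresholding. The reverse coefficient can be low despite good delivery. Surface-bound particles also pull the value down, so exclude them using confocal stacks and a membrane stain.

The staining may also be missing lysosomes. Use 50 to 75 nM LysoTracker for 30 minutes and image live, switching channels line by line so vesicles don't move between them. Fixation loses signal, and amine-rich particles can dim it by raising lysosomal pH, so compare brightness with particle-free cells.

If overlap stays low, stain for EEA1 and LAMP1, or preload lysosomes with fluorescent dextran overnight and chase for four hours. Particles inside LAMP1 rings have reached late endosomes or lysosomes, even if pixel overlap is poor. Include a free dye control, since leached label can end up elsewhere.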